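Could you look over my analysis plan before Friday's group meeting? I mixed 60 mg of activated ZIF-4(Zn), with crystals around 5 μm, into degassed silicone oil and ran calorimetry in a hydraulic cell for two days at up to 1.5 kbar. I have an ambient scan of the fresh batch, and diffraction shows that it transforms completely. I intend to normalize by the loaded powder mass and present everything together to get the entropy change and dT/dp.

Your pressure medium is silicone oil, whose molecules are too large to enter ZIF-4's pores. Powder needs treating as a new material when a penetrating gas, such as nitrogen, may have lastingly shifted its transition and deactivated part of its mass. Your oil compresses the crystals from outside, and ZIF-4 is reported to remain reversible in it up to about 4 kbar. Go ahead with your plan.

1. Subtract the baseline and integrate each peak to obtain its heat, Q, keeping heating and cooling runs separate.

2. Calculate ΔS ≈ Q/(mT), with T in kelvin and m equal to the 60 mg of powder, excluding the oil. Your diffraction supports counting all of it as active.

3. Plot transition temperature against pressure, using the fresh scan as the ambient reference and the same onset convention throughout. Fit dT/dp over the range that is linear.

4. Compare the slope with Δv/ΔS, taking the specific volume change Δv from diffraction.

For Friday, show both branches, their hysteresis, and the uncertainty from your choice of baseline.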